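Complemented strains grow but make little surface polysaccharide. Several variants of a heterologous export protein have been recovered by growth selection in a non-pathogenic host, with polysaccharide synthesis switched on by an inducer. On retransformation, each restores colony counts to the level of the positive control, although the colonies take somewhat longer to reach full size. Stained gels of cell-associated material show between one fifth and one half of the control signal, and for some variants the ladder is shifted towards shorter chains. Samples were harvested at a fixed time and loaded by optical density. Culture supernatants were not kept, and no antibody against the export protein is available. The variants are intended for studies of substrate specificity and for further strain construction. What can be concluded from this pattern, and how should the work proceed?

The variants are probably partial exporters, active enough for survival in this strain but not for normal output. Specificity cannot yet be inferred, since low protein abundance, shedding or growth phase could also reduce the signal, and shorter chains may stain less.

- Repeat in triplicate at matched growth phase, assaying cells and supernatants against a dilution series of the control. Confirm surface exposure on intact cells.
- Titrate the inducer. Worsening growth as synthesis rises indicates limiting export.
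- Compare membrane levels using a tag shown to preserve function, and raise expression of scarce variants.

Before further construction, test each variant with synthesis under its native promoter and a repressible backup exporter, because rescue may depend on lower flux in the inducible host, even if the control makes nearly wild-type amounts. Keep the backup on during construction, then plate dilutions with it on and off, allowing for the possibility that most will fail. Advance those that pass and still make polysaccharide once the backup is deleted, and evolve the rest further in that background.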